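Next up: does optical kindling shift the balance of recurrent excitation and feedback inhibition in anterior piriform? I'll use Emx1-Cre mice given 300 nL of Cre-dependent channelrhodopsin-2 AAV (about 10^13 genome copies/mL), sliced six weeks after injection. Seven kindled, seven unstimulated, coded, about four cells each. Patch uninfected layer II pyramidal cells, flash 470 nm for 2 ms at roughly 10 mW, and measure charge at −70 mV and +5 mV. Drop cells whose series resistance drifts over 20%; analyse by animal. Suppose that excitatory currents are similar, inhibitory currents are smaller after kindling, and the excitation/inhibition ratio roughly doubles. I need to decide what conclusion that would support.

Your signal starts in whichever cells express the opsin. If those included interneurons, light would release GABA directly, and the outward current wouldn't be purely feedback inhibition. That would require substantial off-target expression, though. Emx1-Cre targets the excitatory lineage and essentially spares cortical interneurons, and Cre-independent leak should be small. You can confirm this in a few cells, since inhibition should lag excitation by a few milliseconds and disappear with NBQX and APV.

Next, the flash becomes spikes and glutamate release. Weaker expression or damaged tissue in kindled mice could reduce that drive, and interneuron recruitment can fall steeply with it. But expression should be near its plateau at six weeks, and your similar excitatory currents argue against the sizeable loss of drive needed. Some glutamate reaches your uninfected cell, which has no photocurrent to confuse matters. Some reaches interneurons, which must fire and release GABA before you see inhibition. Slicing leaves part of that loop behind, but should do so similarly in both groups.

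Finally, conductance becomes measured charge. With a usual low-chloride caesium internal, −70 mV and +5 mV lie near the inhibitory and excitatory reversal potentials, respectively. Some distal current escapes the clamp, but halving inhibitory charge would take a large, group-specific error. With comparable series resistances, that is unlikely.

Your result would support the conclusion that kindling weakens feedback inhibition onto layer II pyramidal cells, roughly halving it and shifting the balance towards excitation, without a detectable change in total recurrent excitation. It wouldn't yet locate the loss, which could lie in excitation of interneurons, their number or excitability, GABA release, or postsynaptic receptors. Nor would it prove that the shift causes the seizures. Directly evoked IPSCs with glutamate receptors blocked, together with miniature IPSCs, would be the useful next step.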